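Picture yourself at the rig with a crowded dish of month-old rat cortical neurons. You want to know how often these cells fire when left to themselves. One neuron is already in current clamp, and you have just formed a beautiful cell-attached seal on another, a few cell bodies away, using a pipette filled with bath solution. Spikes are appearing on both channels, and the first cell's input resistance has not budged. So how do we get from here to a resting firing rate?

Wait ten minutes before you count anything, five at the very least, and start over if you make another approach. By sealing, you have just prodded the network. That push sends out a calcium wave, and neighbors that join it stay more excitable for minutes. Your bath-filled pipette cannot prevent this, and your resistance reading cannot detect it. After waiting, count spikes and divide by the recording time. For the sealed cell itself, the delay is a precaution, so plot its rate minute by minute and check that it has settled.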